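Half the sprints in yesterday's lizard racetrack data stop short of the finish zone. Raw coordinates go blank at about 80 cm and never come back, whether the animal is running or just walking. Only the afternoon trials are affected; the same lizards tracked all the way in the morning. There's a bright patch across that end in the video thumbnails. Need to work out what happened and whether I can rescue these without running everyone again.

Afternoon sun is very likely washing out that end of the track, and you can probably rescue the trials. Step through an original video beyond 80 cm. If the lizard is visible, retrack with a background built from that trial and a separate threshold for the bright area, or click the snout positions by hand.

If the patch is pure white, those positions are lost, but you can take the fastest 20 to 25 cm within the first 80. Apply that to every trial, using the full morning tracks to check how often peak speed comes later. Rerun only if it often does, or if you need finish times.

Shade that end next time, and compare morning and afternoon body temperatures if you have them, since warming changes sprint speed.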